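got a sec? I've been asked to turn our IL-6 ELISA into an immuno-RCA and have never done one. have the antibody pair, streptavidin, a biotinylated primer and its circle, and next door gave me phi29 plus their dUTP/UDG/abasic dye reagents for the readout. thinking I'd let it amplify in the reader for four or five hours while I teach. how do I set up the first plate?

Keep your ELISA's front end, then amplify with UDG and dye in the well so the reader collects curves while you teach. These are reasonable starting conditions:

1. Coat a black high-binding plate, then block and add standards and biotinylated detection antibody as usual. Use BSA, since milk contains biotin.
2. Add streptavidin at 1 µg/mL for 30 minutes and wash.
3. Anneal primer with a slight excess of circle, add at about 10 nM for 30 minutes, and wash well. The biotin must be at the 5′ end.
4. Add 50 µL of phi29 buffer with BSA, 10 units of phi29, 1 unit of UDG, 50 µM dye and 0.5 mM each dNTP, replacing about 1% of the dTTP with dUTP. High fractions brighten sooner but can be dimmer after several hours, possibly because crowded dyes quench.
5. Seal and read every ten minutes at 30°C. Don't wash again, as you could lose labeled fragments.

Run duplicate tenfold standards from 1,000 to 0.1 pg/mL, plus zero IL-6, no-circle and no-detection-antibody wells. Include primed circle on directly coated streptavidin to check amplification independently, and run your usual ELISA alongside. Your circle's best dUTP fraction may differ, so try 0, 0.5, 1, 2 and 10% in those amplification controls and choose by the final read.

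If blanks are bright, reduce streptavidin and primer first. For a fallback readout, use all dTTP with SYBR Green II instead.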